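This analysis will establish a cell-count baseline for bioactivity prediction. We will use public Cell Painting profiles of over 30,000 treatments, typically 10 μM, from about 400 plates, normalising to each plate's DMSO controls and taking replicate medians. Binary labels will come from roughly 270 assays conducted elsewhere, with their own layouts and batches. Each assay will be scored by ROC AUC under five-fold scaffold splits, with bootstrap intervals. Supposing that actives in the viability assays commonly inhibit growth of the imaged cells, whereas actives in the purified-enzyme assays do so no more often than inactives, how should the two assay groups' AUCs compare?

Normalisation to vehicle controls comes from plate-based screening, where it relies on control and treated wells sharing the same seeding, staining and imaging conditions. These profiles have that property, because each plate has its own DMSO wells. Plate effects could still mimic prediction if actives clustered on plates with unusual counts, which scaffold splits would not necessarily prevent. However, the bias would have to survive normalisation and replicate medians, then align with labels measured elsewhere under different layouts. Residual edge effects and library grouping might nudge an individual assay, but are unlikely to shift a whole group.

AUC, in turn, relies on having enough actives to rank. Assays with few actives will scatter widely, so an occasional high enzyme score would be unsurprising, and the bootstrap intervals should show that imprecision.

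The viability assays should therefore score clearly higher, because their actives tend to lower the imaged cell count. AUCs of roughly 0.7 to 0.9 are plausible, depending on how well dose, exposure time and cell sensitivity match. The purified-enzyme assays should centre near 0.5, since growth inhibition does not distinguish their actives from inactives. The planned analysis is a sound baseline.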